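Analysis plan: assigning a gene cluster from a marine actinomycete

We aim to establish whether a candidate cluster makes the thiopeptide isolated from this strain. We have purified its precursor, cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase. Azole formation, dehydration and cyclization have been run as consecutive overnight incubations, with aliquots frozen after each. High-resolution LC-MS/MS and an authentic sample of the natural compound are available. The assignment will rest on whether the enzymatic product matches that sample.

The masses in these samples arise from successive losses: 20.026 Da for each azole, 18.011 Da for each dehydration, and finally the leader amide plus one water at ring closure. The number of dehydrations can depend on when the macrocyclizing synthase arrives, so a simple match-or-reject test could discard the correct cluster.

Our first priority is therefore to compare three schedules. The existing reaction completes dehydration before cyclization, which in lactazole biosynthesis converts every free serine and leaves the main product 18 Da light. A second will receive dehydratase and synthase together after azole formation, which leaves lactazole 18 Da heavy. A third will contain everything from the outset, which gives native lactazole. For this we will use 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C.

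For the existing reaction, we will predict one water loss per serine remaining after azole formation, with threonines as possible additional sites. No residue will be presumed inert because it survives in nature. We will test that count against the frozen linear intermediate, then calculate the neutral macrocycle as the intermediate mass minus the leader amide minus 18.011 Da.

For every schedule, we will extract the native ion and at least one water above and below it, with windows of about 0.1 m/z. The spacing at charge 2+ is 9.005. We will also trace the leader amide and search about ±100 m/z around the 4+ precursor for stalled material. MS/MS will locate extra or missing dehydrations.

We will assign the cluster if any schedule yields a product matching the authentic sample in retention time and fragmentation. Competition between dehydration and ring closure is an inference from one pathway, and others do install azoles first, so we will let the comparison decide which schedule suits these enzymes.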